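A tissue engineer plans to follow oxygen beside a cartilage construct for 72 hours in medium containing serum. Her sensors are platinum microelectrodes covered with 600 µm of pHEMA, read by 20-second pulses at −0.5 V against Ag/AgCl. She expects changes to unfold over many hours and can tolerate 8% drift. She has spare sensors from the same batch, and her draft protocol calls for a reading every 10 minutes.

Question 1. Ten minutes gives oxygen time to return to the electrode. Does that make the schedule suitable?

Answer. No. Pulsing platinum under thick pHEMA can progressively enlarge the current, which looks like extra oxygen. She must therefore limit how many pulses each sensor receives. At a provisional k = 0.1% per pulse, her 432 readings would add around 40%. For duration T and tolerance E, the interval should be at least kT/E, which here is 0.1 × 4,320 / 8 = 54 minutes. Hourly readings fit. They also miss little, because such a coating takes nearly 40 minutes to register most of a sudden change.

Question 2. How should she confirm the interval for her own sensors?

Answer. The provisional k has little data behind it, so she should measure it.

First, she assigns at least three sensors to hourly pulses and at least three to the faster interval she is considering.

Second, she runs both groups for 72 hours in protein-free buffer, holding oxygen and temperature constant.

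Third, she averages the last 5 seconds of each pulse and regresses that magnitude on time in minutes.

Fourth, she calculates k = 100 × slope × interval / initial magnitude. Agreement between the groups supports planning by pulse count.

Fifth, she puts her k into kT/E and lengthens the interval if drift or scatter remains excessive. A common correction factor is a poor substitute, since frequently pulsed sensors diverge.

Question 3. Would a flat baseline in her culture medium prove that faster reading is safe?

Answer. It would not. Protein fouling can remove something like a fifth of the sensitivity in a day, masking the gain from pulsing. She should assess fouling separately, with sparse pulses in medium alongside a buffer control. She should also compare air-saturated readings before and after the culture. An increase points to pulsing and a decrease to fouling, although an unchanged value could conceal both.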